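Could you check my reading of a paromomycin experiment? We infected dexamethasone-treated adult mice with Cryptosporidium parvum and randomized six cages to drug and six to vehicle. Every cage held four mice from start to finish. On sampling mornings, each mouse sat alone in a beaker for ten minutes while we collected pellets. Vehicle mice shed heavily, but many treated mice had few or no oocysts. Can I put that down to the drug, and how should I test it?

Oocyst output in this model depends partly on housing, and mice that live alone can shed far less without any treatment. That matters when controls are isolated or group sizes differ between arms. Yours lived in fours throughout, left only briefly for sampling, and the controls shed well, so proceed normally. Average each mouse's counts, keeping zeros, take log(mean + 1), and average those values within cages. Compare the six treated cages with the six controls by t test. A clear reduction can be credited to paromomycin.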